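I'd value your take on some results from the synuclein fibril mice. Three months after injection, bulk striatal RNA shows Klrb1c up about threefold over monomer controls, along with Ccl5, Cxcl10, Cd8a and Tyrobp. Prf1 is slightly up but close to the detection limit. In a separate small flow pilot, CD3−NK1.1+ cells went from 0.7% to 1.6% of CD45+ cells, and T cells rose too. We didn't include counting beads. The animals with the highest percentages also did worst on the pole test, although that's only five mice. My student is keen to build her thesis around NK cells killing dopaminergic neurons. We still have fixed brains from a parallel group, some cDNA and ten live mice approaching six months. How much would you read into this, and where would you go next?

I'd read this as evidence of inflammation with T cell recruitment, but little yet for more NK cells, let alone killing. Klrb1c encodes NK1.1, which reactive microglia and macrophages can express, so both your NK signals could be myeloid. That isn't settled and may not hold in fibril mice, so check before she commits. Ccl5, Prf1 and even Klrb1c can also come from T cells, while Tyrobp probably reflects microglia. Percentages don't establish numbers, and the pole test association in five mice could be chance or overall disease severity.

I'd backgate the pilot for CD45-intermediate microglia, then go in this order:

1. Use the fixed brains for stereological TH and Nissl counts in the nigra, striatal TH density and pSer129. Neuron loss can be modest at three months. Stain for NKp46, CD3 and CD8, with spleen as a positive control, to see whether NK cells enter the parenchyma.
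2. Run Ncr1, Eomes, Gzmb and Cd3e on the cDNA. Rising Ncr1 would support NK cells or ILC1s, whereas flat Ncr1 would favor myeloid or T cells.
3. Test the ten mice blind at six months, then use striatum and midbrain for flow with counting beads and intravenous CD45 labeling. Separate CD45-intermediate CX3CR1+ microglia and F4/80+ macrophages first, checking their NK1.1 and sorting some for Klrb1c qPCR. Count the remaining CD3−NK1.1+NKp46+ cells, including CD49a, CD49b and Eomes to separate ILC1s. I wouldn't spend these mice on a late, underpowered depletion.
4. If the NK increase holds up, power a new cohort for sustained anti-NK1.1, anti-CD8 and isotype treatment, with neuron counts as the primary endpoint. Anti-NK1.1 may also hit NKT cells, ILC1s and NK1.1+ myeloid cells.

NK cells can also restrain inflammation, so protection is plausible too. I'd frame her thesis around how immune cells shape synuclein disease, which survives any of these results.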